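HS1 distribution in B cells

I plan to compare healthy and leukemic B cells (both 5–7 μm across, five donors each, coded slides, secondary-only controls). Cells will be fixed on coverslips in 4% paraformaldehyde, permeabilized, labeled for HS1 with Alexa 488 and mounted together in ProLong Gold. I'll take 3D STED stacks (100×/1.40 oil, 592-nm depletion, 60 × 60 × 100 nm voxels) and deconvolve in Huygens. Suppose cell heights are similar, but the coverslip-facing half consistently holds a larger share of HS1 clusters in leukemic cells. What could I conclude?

You could conclude that, under these attachment conditions, HS1 clusters are distributed more toward the coverslip-facing side in leukemic B cells than in healthy ones. Calculate the lower-half fraction for each cell, average it within each donor, and compare the five donors per group, reporting the size of the difference and its confidence interval.

Because this is a result along the depth axis, it is reasonable to ask whether the optics could produce it. Cured ProLong Gold has a refractive index of about 1.47, against about 1.52 for the immersion oil. That mismatch stretches the apparent depth by a few percent, or roughly a few hundred nanometers over a whole cell. A nearly uniform stretch moves the cell's midpoint along with its clusters, so it leaves the share in each half essentially unchanged.

Spherical aberration also weakens the signal and the STED resolution with depth, which could cause some upper clusters to be missed or merged. This may raise the lower-half fraction somewhat in every cell. To create your group difference, however, it would have to act more strongly on leukemic cells. Both groups have similar heights, sit in the same mountant and are imaged through the same optics over the same few micrometers, so they share that bias. With the same acquisition and deconvolution settings, the comparison holds. The coded slides also guard against biased scoring, and the secondary-only controls account for nonspecific spots.

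Biologically, the shift fits HS1's role in regulating actin and would be consistent with altered cytoskeletal organization at the contact surface. The measurement describes where the clusters lie, so whether HS1 drives a difference in adhesion is a question for a later perturbation experiment. The finding to report is a greater substrate-facing share of HS1 clusters in the leukemic cells.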